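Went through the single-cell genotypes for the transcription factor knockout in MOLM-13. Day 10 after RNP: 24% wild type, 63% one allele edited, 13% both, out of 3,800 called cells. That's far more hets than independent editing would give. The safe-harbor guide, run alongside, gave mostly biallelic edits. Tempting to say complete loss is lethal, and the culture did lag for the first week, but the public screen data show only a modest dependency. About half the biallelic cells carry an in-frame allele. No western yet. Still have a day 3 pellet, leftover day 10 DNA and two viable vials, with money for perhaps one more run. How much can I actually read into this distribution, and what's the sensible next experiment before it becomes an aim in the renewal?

I can read this as suggesting selection against complete loss, but not as lethality. The edited allele frequency is 44.5%, so independence predicts about 31% wild type, 49% hets and 20% biallelic. Uneven delivery and dropout would normally reduce hets. Still, half the biallelics carrying an in-frame allele is unremarkable: if a third of repairs are in frame, I'd expect 56%.

1. I'll inspect the reads first. A SNP under the guide could protect one allele, while doublets or miscalls could create hets. I also need the locus copy number in MOLM-13.

2. Next I'll bulk sequence the day 3 pellet and day 10 DNA. Frameshifts falling relative to in-frame alleles would support selection. A flat profile would favor an editing explanation, unless the loss happened before day 3.

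3. I'll thaw one vial for a western, then repeat the editing with two independent guides and the safe-harbor control, following alleles, counts, apoptosis and differentiation on days 2, 4, 7, 10 and 14. One guide should hit the DNA-binding domain, since functional in-frame alleles could explain the modest screen score.

I'll save the last single-cell run for an early time point from that repeat. If depletion reproduces and a guide-resistant cDNA rescues it, this is an aim. Until then, it's preliminary evidence of a fitness cost.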